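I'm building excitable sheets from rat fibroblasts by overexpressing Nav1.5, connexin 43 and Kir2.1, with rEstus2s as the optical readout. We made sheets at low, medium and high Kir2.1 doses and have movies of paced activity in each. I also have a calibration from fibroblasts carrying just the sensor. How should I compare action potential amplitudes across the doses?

A quick conversion could mistake a weakened indicator for smaller action potentials. Kir2.1 reduces the rEstus2s response, by roughly a quarter depending on expression, and moves its midpoint positive. The suppression requires no current.

For each dose, clamp isolated cells with matching expression from −120 to +80 mV, then convert that dose's movies with its own curve. Compare these with your sensor-only curve, since the effect's size in fibroblasts is uncertain. For future sheets, try rEstus2s-A79W, which largely resists Kir2.1, and confirm that its slightly slower response still captures your peaks.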